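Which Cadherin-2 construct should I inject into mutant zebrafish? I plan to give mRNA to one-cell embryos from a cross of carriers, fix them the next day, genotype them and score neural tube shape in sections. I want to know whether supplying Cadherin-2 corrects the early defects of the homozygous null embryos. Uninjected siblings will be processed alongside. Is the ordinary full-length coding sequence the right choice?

Yes, use the full-length sequence. Your embryos lack Cadherin-2 function and you want to restore it, which calls for a protein that can bind neighboring cells through its ectodomain and connect to the cytoskeleton through its tail.

The choice is different when someone overexpresses Cadherin-2 to watch it in migrating neurons. There the added protein can disturb the movement being filmed. For example, strong expression of a form with an ectodomain deletion and an intact tail keeps zebrafish granule cells out of migrating chains. For such movies, people remove repeats EC2–EC4 and also replace the tail with a fluorescent protein. That reporter reportedly fails to rescue mutants, so it has no place as your replacement protein.

Run a normal rescue experiment. Titrate the mRNA to a rescuing dose, bearing in mind that excess full-length Cadherin-2 deforms the hindbrain. Score the sections blind to genotype and treatment, then compare injected mutants with uninjected mutants and wild-type siblings. Go ahead with the intact coding sequence.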